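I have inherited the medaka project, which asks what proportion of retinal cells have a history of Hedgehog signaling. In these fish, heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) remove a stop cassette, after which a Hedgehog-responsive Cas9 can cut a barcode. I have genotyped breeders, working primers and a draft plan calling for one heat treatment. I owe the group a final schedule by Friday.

My count only means something if most cells get unlocked. Excision is permanent, but a brief burst of CreERT2 probably achieves it in few cells. In zebrafish I would expect around a fifth of barcodes edited from one shock, little gain from three far apart, and around four-fifths from frequent pulsing in drug, with similar survival.

I will therefore start from the zebrafish schedule. That means 35 minutes at 37°C at 8 hours post-fertilization, then 10 µM 4-OHT overnight. At 24 hours, each embryo goes into its own PCR tube with 100 µl of that solution for 16 thermocycler rounds of 25 minutes at 37°C and 45 at 28.5°C. I will leave the lid unheated, renew the drug after round four and finish with four more hours in dishes of drug.

The support for this is slim even in zebrafish, and medaka develop more slowly, so staging and temperature may need changing. My pilot will compare sequenced editing and survival against once-shocked and drug-free siblings. Since pulsing enlarges deletions, I must keep short amplicons and report how many fail to map.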